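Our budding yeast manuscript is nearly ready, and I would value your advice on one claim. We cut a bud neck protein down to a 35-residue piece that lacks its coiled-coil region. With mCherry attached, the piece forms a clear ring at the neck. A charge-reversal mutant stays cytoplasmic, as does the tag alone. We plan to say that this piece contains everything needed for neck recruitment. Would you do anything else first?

I would check whether mCherry is replacing the coiled coil by pairing your fragments, which neither control would reveal. The evidence is sparse and bacterial, so test it in yeast.

Make otherwise identical fusions to monomeric superfolder GFP (V206K) and its two dimerizing mutants, K206A and N149Y. Compare the fraction of fluorescent cells with rings at similar protein levels, alongside each free tag. If the monomer forms rings, your piece needs no added dimerizer. If only the dimerizing fusions do, and free tags remain cytoplasmic, say it is sufficient when dimerized.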